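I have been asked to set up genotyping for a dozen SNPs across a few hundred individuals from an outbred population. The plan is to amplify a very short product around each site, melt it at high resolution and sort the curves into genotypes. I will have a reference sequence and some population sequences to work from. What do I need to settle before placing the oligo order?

My habit is to check just the 3' ends for variants, and that won't be enough. A heterozygote with a second heterozygous site under a primer can melt in a distorted, hard-to-call shape even when that site is at the 5' end. This is known in pummelo. How often it matters elsewhere is unsettled, so I should look for it here.

The alignment therefore comes first. I want every base of both primers clear of known variants, and I want a few markers in reserve.

Then I'll try about two dozen diverse individuals and read the normalised and derivative plots. I'll sequence members of each curve group from outside primers, apparent homozygotes included, and stay alert for rarer shapes later.

What if I see two kinds of heterozygote? I'll hold those calls and repeat the odd samples alongside a normal heterozygote and both homozygotes. If the oddity goes away, the assay stays. If it comes back, I'll retire that marker and bring in a reserve.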